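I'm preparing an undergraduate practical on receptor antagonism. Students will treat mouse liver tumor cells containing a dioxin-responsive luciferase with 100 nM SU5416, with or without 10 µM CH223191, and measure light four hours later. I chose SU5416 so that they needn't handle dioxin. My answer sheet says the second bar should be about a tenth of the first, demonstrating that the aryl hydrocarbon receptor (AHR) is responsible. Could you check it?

Redraw the bars at nearly equal height, both far above vehicle. SU5416 works through AHR but is poorly blocked by CH223191 in these assays, even when outnumbered a hundred to one. Your students would wrongly conclude that the receptor is uninvolved.

Published experience is mixed, so pilot the practical yourself. Run an antagonist dilution series against SU5416, with trained staff running 1 nM TCDD as the blockable control. To demonstrate receptor dependence, give the class wild-type and AHR-deficient reporter cells. To demonstrate antagonism, choose an agonist you have confirmed is sensitive.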